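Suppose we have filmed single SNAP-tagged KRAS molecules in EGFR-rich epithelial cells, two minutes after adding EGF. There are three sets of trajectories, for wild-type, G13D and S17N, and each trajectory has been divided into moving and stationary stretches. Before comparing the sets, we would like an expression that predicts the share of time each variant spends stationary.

A molecule alternates among free, effector-bound and activator-bound states. Over tracked time t, it spends pᵢt in state i and is trapped for a fraction fᵢ of that time. Adding the trapped intervals and dividing by t gives

T = Σ pᵢfᵢ.

Approximate each bound state's f by tracking that partner under identical stimulation. Take the baseline from starved wild-type. After EGF, f(SOS1) is about twice f(BRAF), so, neglecting free trapping and other partners,

T ≈ f(BRAF) × [p(BRAF) + 2p(SOS1)].

Ranking by activity keeps only the first term. Yet time on the activator counts double, and inactive S17N holds SOS1 tightly. If G13D is trapped mainly through BRAF, S17N overtakes it once its SOS1-bound share exceeds about half of G13D's BRAF-bound share. This probably explains how S17N can exceed both oncogenic and wild-type KRAS.

The estimate is rough, the second term shrinks when SOS1 recruitment is weak, and laboratories do not all find this order. Test it by measuring GTP loading, imaging SOS1 colocalization and checking whether SOS1 depletion lowers T.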